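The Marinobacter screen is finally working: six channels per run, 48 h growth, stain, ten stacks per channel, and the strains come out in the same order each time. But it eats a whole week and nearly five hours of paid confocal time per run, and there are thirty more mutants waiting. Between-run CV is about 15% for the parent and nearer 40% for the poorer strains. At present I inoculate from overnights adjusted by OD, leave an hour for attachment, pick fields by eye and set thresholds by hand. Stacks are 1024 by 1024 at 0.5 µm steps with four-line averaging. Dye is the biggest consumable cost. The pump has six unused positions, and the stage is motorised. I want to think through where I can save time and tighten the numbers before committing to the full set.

I'd use all twelve pump positions, cut the imaging per channel and automate field choice and thresholding. Your ranking is already reproducible, so the aim is to get the same answer more cheaply.

- With two parent channels and ten mutants per run, one pass takes three weeks and three replicates take nine. Shuffle positions, check the flow on the new lines and include a blank in the validation run.

- Try 512 by 512, 1 µm steps and two-line averaging, which should scan about eight times faster. Keep finer steps for very thin films.

- Let the stage visit a fixed grid away from the inlet and walls, with autofocus if available. Choosing by eye is especially biased for patchy strains, so keep ten fields unless subsampling your existing data shows that six will do. Twelve channels should then take roughly two hours.

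- Fix the laser and gain, and batch process with one thresholding rule, checked against your manual results. Give it a minimum threshold, because automatic methods turn noise into biomass in nearly empty fields.

- Inoculate from exponential subcultures at matched OD, since overnights vary in viability and clumping. Stagger or time the loading so that every channel gets the same hour.

- Flush every channel identically with medium before staining, at a rate that clears drifting cells without tearing the parent's biofilm. Gentle growth flow can leave loose cells that inflate poor strains, however reproducible the ranking.

- Stain with the flow stopped, using just over one channel volume, and test half the dye concentration. A fluorescent tag would remove the cost, but is only worth building into thirty strains if you'll reuse them.

The 40% CV is probably partly just the effect of a small mean, though loose cells may contribute. Analyse log biovolume with run as a block, comparing against the parent from the same run. If fields within a channel vary most, add fields, and if runs vary most, add runs.

Before committing, spend one run on your known strains, imaging a few channels both ways. Compare fields before and after flushing too, since fragile biofilm can also wash off. If the order holds, screen all thirty twice and reserve further replicates, propidium iodide viability checks and high resolution imaging for hits and borderline cases. Keep the 48 hour growth, so your existing results stay useful, but don't pool flushed and unflushed runs.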